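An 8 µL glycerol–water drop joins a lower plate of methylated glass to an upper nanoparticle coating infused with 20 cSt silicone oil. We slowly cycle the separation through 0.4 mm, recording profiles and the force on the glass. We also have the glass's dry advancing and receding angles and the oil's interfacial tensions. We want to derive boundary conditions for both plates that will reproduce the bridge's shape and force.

First, measure angle and contact radius separately at each end throughout the cycle, because the glass may obey neither its dry limits nor a slippery boundary condition.

The reason is that oil can cloak the bridge and reach the glass. A texture retains a continuous film, but plain glass, even when methylated, may be only partly wetted. The oil then forms a pinning ridge. Since the infused end moves easily, it takes up nearly all the sliding, and the glass end must change its angle. Expect about twice the dry range, in a sloping loop without plateaus.

Test this by cycling a sessile drop's volume on the glass before and after oil arrives. A widened range indicates pinning. Estimate the oil's own contact angle there, and confirm transfer with dye.

Next, measure the cloaked tension γ by pendant drop, as it may be about a quarter below the clean value.

Now balance horizontal forces on a small ridge. The bridge surface contributes γ cos θ, where θ is the apparent angle. The oil–gas (og) and oil–drop (od) interfaces meet the plate on opposite sides of the ridge, so

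γ cos θ = γog cos θog − γod cos θod,

with both oil angles measured through the oil. Setting them to zero describes complete lubrication, which suits the infused plate. For the glass, insert your estimate of θog and solve at each height:

cos θod = (γog cos θog − γ cos θ)/γod.

Include small ridges at both plates in the simulation.

Finally, add the tension acting around the perimeter to the Laplace pressure acting over the contact area:

F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂).

Here R is the contact radius, and R₁ and R₂ are the signed principal curvature radii at that plate. Compare F with the sensor.

This model takes measured angles as inputs, and the ridge is inferred rather than directly resolved. Repeat the checks for faster motion or other coatings.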